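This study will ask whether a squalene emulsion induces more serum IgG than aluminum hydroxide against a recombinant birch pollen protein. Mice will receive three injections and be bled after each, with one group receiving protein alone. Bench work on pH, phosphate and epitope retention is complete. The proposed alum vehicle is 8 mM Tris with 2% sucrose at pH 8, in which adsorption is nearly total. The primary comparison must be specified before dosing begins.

The primary comparator will be chosen by immune response, because high adsorption can conceal poor potency when alum is formulated with little salt. We will therefore add an otherwise identical vehicle containing 140 mM NaCl in the injected mixture and verify its binding and epitopes. Both versions will carry equal aluminum with 0.1, 1 or 10 µg of protein. The version giving higher IgG across doses will be compared with the emulsion at every bleed. We will also report the difference between vehicles, since evidence that salt helps does not yet extend to this antigen.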